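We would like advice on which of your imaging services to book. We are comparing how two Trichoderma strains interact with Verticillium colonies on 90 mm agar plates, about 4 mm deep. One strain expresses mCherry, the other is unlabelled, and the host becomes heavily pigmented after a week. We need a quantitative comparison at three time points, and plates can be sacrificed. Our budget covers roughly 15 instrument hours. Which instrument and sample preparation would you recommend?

Book the confocal for stained samples, plus a little stereomicroscope time for mapping overgrowth. Measure both strains with the same stain, using mCherry only to check identification, since it would otherwise favour the labelled strain.

Prepare four plates per strain per time point, ideally at first contact and two and four days later, before heavy pigmentation. Photograph each with a scale, then cut 5 to 10 mm blocks at fixed distances from the contact line. Trim to 1 mm thick, stain with WGA Alexa Fluor 488 (about 10 µg/ml, 20 minutes), rinse and place face down in a coverslip dish. Take five short stacks per plate with a 20x or 40x water objective. Include vertical slices through the contact zone, imaged cut face down, because Trichoderma can enter beneath some hosts along the agar, hidden from surface views.

WGA stains both fungi, so use monocultures and the mCherry strain to test whether you can distinguish them by hyphal width and branching. Score coiling and attachment per length of host hypha blind, treating plates as replicates. Allow two hours for a pilot, nine for confocal, two for stereo imaging and two spare.

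Melanin blocks light, so if you need late samples, fix them and cut cross sections. Widefield fluorescence is a cheaper option for thin, young contact zones. If the hyphae prove indistinguishable, or your real question is biomass, use absolute Trichoderma-specific qPCR on matching plates, since equal coverage can hide different densities. Harvest the whole Verticillium colony, including the overgrowth and the layer against the agar, as plugs can miss uneven growth.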